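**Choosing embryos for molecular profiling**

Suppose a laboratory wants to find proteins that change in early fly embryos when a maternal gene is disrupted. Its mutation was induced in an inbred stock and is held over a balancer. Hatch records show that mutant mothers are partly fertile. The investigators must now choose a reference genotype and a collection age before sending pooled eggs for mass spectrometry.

Both choices depend on knowing which embryos fail because of the mutation. An inbred parent may lose as many as half its eggs, filling a reference pool with arrested material. Balancer sisters mask recessive background defects, so using them alone can credit those defects to the gene. How often this happens is poorly known, and each stock needs checking.

Cross both controls and the mutants to one wild-type strain and compare hatching. If the controls differ, fix at least 150 eggs per cross, at about 50 and 90 minutes. Assign cycles with DAPI, using 1 + log2(nuclei) through cycle 8 and peripheral nuclei thereafter. Fit an ordinal logistic model of cycle on genotype and time, with Holm-adjusted pairwise tests. Remove embryos at the background's arrest stage from all genotypes, refit, and report both results and the fractions removed.

Proceed if the controls converge and mutants differ from both. Collect stage-matched, developing embryos from all three groups around the onset of that difference. If the defects coincide, outcrossing or transgenic rescue must precede profiling.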